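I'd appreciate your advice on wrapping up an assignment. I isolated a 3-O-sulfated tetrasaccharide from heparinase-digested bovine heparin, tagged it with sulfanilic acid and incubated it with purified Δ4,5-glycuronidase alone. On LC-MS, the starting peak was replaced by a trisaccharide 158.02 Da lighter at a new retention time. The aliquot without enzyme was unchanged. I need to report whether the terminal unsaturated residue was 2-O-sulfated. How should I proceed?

The standard reading takes glycuronidase cleavage to mean a free 2-OH and resistance to mean a 2-O-sulfate, and its weakness lies in the second half. Tetrasaccharides with 3-O-sulfation often stay intact even when the position is free. A surviving peak therefore needs Δ4,5 2-O-sulfatase and an ultraviolet check of untagged material.

Your compound was cleaved, so that ambiguity does not arise. A terminal 2-O-sulfate would have blocked the enzyme, and 158.02 Da is the loss expected for an unsaturated uronic acid carrying no sulfate. Go ahead with the ordinary interpretation.

First, overlay the treated and untreated traces at 265 nm to document the conversion. Next, tabulate both retention times and both neutral masses, corrected for any ion-pairing adducts. Then report a free terminal 2-OH, giving glycuronidase cleavage as your evidence. You need no additional digestion for that statement.

Keep the conclusion to that position. Ready cleavage hints that the neighboring glucosamine is 6-O-sulfated, because the enzyme favors such substrates, but placing the remaining sulfates would take a matching standard or NMR.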